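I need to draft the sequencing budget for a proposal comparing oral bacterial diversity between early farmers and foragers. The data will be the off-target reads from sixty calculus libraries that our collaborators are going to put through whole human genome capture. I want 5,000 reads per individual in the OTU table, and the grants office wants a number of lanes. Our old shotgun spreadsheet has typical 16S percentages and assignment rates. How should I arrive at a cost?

Before I price anything, I need the number of unique assigned reads that a captured library delivers per million sequenced. The spreadsheet cannot give me that. In calculus, the capture workflow brings the assigned fraction of apparent 16S reads down to about half, while the 16S percentage stays up. If I applied our old rate to those counts, I could promise 5,000 reads and get around 2,500.

Should I just double the order? No, because the rate could fall through added unassignable reads, with the usable ones still there. The cause is unknown, so I can't reason my way to the answer. I'll also ask which kit they use, since the halving is established for one MYbaits round and may not transfer.

Here is what I'll do.

First, I'll ask whether they can spare uncaptured aliquots of everything. If so, I'll shotgun those, and the spreadsheet applies.

Otherwise, I'll request before and after portions of just a few libraries. I'll sequence them, subsample to the same total, and use identical settings throughout.

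Next, I'll tally unique apparent 16S reads and unique assigned reads, and divide each by the millions sequenced. Duplicates stay in the divisor, since we pay for them too.

If assigned yield is unchanged, I need no capture surcharge. If it is lower, I'll try raising depth by the ratio of shotgun to captured yield on the pilot libraries, and make sure that this brings new unique assigned reads before I count on it.

For the diversity analysis, I'll set rarefaction from assigned counts and compare my pairs at that depth. Phylum proportions should be similar, but OTU diversity is finer and needs that check.

Then I can do the arithmetic. Millions of reads per person equal 5,000 divided by the captured yield. I'll multiply by sixty, divide by the millions of reads per lane, round up, and submit that figure with the pilot as its own budget line.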